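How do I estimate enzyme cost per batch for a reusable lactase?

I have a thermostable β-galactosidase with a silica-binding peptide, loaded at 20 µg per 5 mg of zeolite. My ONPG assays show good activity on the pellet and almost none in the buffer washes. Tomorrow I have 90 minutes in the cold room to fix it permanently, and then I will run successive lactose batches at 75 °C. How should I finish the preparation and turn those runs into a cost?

Most people would first try 0.5% glutaraldehyde to spare the enzyme. After a brief, cold treatment, however, roughly half the activity may still be removable, so your cost could reflect escaping protein. The peptide binds reversibly and zeolite offers no amines, which means the proteins must be linked into a network.

For a single preparation, use 10%. Suspend each 5 mg pellet in 40 µL of 25% glutaraldehyde plus 60 µL of 50 mM phosphate, pH 6. Rotate for 90 minutes at 4 °C and wash three times with 500 µL of buffer.

Clean washes prove little, because the peptide alone survives them. Give an aliquot three five-minute extractions in 1 M betaine, pH 6, at room temperature. Its eluates should be inactive, while an uncrosslinked control should release enzyme.

Then cycle both preparations on lactose, and divide each preparation's cost by the number of batches meeting your conversion target. Support for 10% comes from only a few enzymes, so let that comparison decide whether fixing pays over your intended lifetime.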